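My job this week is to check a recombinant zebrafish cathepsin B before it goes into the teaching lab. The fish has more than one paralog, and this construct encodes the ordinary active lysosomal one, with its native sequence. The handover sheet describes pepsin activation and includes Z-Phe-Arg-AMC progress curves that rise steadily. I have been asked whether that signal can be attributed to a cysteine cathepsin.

Most people would first add E-64, and so will I. I would distrust a demand for complete inhibition if this were a naturally dead paralog with an engineered cysteine, since its remaining substitutions could impair binding. This paralog is naturally active and unaltered, so that concern does not apply.

I will preincubate reduced enzyme with 10 µM E-64 or vehicle for fifteen minutes, add substrate and compare blank-subtracted initial slopes. Near-complete inhibition supports the assignment. If much activity remains, I will check the inhibitor stock and look for a contaminating protease.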